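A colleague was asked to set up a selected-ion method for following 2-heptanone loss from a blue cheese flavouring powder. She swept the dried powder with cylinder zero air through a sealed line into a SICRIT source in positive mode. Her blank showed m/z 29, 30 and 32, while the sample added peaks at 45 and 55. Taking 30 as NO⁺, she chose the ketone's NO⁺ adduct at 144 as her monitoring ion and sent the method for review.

The channel at 144 would miss most of the ketone signal. Although NO⁺ is present, ionisation in such dry air can still proceed mainly by proton transfer, from m/z 29, probably N₂H⁺. The energy released is the proton affinity of the ketone minus that of nitrogen, over 300 kJ/mol. That breaks up nearly all the MH⁺ without any collision energy, which explains 45 and 55. She should bubble about three quarters of the inlet flow through pure water, wait at least eight minutes, confirm MH⁺ at 115, and calibrate on it at constant humidity.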